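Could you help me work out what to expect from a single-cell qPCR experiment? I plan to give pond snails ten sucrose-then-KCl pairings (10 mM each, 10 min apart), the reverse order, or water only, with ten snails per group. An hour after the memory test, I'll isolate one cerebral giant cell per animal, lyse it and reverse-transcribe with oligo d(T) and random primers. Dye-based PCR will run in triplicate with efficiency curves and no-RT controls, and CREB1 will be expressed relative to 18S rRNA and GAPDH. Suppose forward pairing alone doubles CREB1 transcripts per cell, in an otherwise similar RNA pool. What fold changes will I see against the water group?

Relative qPCR measures the target against a reference in the same cDNA. Differences in how much of the cell you recover, and much of the variation in reverse transcription, affect both and cancel. Your random primers allow 18S rRNA to be copied even though it lacks a conventional poly(A) tail, so both references suit this preparation.

The ratio would mislead if training moved the references too. To hide a doubling of CREB1, they would have to double themselves, and to mimic one they would have to halve. Here the rest of the RNA pool is similar between groups, so neither applies. The 18S pool is also very large and turns over slowly, and GAPDH gives you a second reference that is transcribed by a different polymerase.

You should see about a twofold increase in the forward-paired group, with the reverse-paired group at about 1.0, the same as water. Near 100% amplification efficiency, CREB1 will cross threshold about one cycle earlier relative to the references, giving a ΔΔCt of about −1 for forward pairing and about zero for reverse pairing. At 90% efficiency the shift would be about 1.1 cycles, which your efficiency curves will convert back to the same twofold change. Normalizing to 18S, GAPDH or their geometric mean should give essentially the same answer.

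Individual cells will scatter around those values. If the standard deviation between snails were roughly 0.7 cycle, ten per group would give a 95% interval of roughly 1.3 to 3.2 around an observed twofold change. Average the triplicates, treat each snail as one observation, and run the statistics on ΔCt before converting to fold changes. A rise after forward pairing, with none after the same stimuli in reverse, ties the increase to pairing order.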